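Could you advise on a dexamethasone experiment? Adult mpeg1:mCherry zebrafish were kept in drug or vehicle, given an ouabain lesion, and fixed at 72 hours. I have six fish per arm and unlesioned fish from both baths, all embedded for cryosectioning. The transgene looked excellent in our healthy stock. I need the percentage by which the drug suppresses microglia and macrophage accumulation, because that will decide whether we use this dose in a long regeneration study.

The detail that stands out is that you judged the transgene in healthy fish but collected at 72 hours after a lesion. Healthy retinal leukocytes are almost all mCherry-positive, while at 72 hours many apparent macrophages are negative. You cannot assume that both arms lose the same share. If dexamethasone alters reporter expression or the mix of cells, red counts could exaggerate or conceal suppression. Base the dose decision on L-plastin, with no requirement for mCherry.

1. Prepare 5 µm sections from all four groups, saving adjacent ones. Use 20% goat serum for 30 minutes, titrated rabbit anti-zebrafish L-plastin overnight, a far-red secondary for an hour, and DAPI.
2. Score three or four non-adjacent sections per animal, blind to treatment. Work between the base of the outer nuclear layer and the base of the ganglion cell layer, substituting the limit of dense DAPI where necessary.
3. Record every intact nucleus wrapped in L-plastin signal, omitting phagocytosed pyknotic nuclei.
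4. Convert to cells per 100 µm with 100 × count / length in µm along the outer nuclear layer's base, then average within fish. Area is unsuitable because the drug may also change swelling.
5. Run Mpx and H&E on the saved sections in every group. Expect few neutrophils and, in lesioned eyes, mainly irregular cells with vacuoles and ingested material. If neutrophils are substantial, subtract their density or frame the result as leukocyte accumulation.
6. For each bath, calculate accumulation as mean lesioned density minus mean unlesioned density. Percentage suppression is 100 × (1 − drug accumulation / vehicle accumulation). Estimate its uncertainty across fish.
7. Separately, compare 1 − (double-positive cells / L-plastin-positive cells) between arms.

The evidence for the reporter gap is limited to one lesion model and does not cover drug effects. The last step will show whether treatment changes it in your fish.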